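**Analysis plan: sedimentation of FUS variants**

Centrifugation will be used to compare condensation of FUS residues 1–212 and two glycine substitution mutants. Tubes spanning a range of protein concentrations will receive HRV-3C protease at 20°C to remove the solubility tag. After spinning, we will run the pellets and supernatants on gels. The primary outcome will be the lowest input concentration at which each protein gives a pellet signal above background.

All tubes will be sealed upon protease addition and spun 12 hours afterward. Spinning as soon as digestion finishes risks overestimating the thresholds, because the released FUS domain can go roughly 10 hours without droplets at a concentration that eventually condenses. The absence of an early pellet thus does not place a tube below the threshold. Starts will be staggered so that all three proteins reach the centrifuge at the same age. Since condensation may still be progressing then, the results table will list each outcome as "apparent threshold, 12 hours, 20°C."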